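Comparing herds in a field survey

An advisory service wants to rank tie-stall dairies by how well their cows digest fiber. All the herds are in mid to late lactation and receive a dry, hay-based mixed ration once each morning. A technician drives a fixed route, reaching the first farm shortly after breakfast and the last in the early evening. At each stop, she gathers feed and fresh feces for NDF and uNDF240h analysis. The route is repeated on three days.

Such a route can create a ranking by itself. Fecal uNDF240h, and the digestibility derived from it, tends to be lowest within 4 hours of feeding and near its highest around 12 hours. Early stops will therefore look worse than late ones, possibly by a few percentage points, even if the herds digest fiber equally well. Driving the same route again reproduces the distortion.

Book each visit for about 8 hours after that farm's feed delivery, even if fewer farms fit into a day. Alternatively, have farm staff collect at 12 and 24 hours and average the two. Continue for three days, pool equal dry weights by cow, and use dry matter concentrations to calculate:

NDF digestibility (%) = 100 × [1 − (diet uNDF240h / fecal uNDF240h) × (fecal NDF / diet NDF)]

These times rest on limited evidence. Check them in several cows against composites collected every 2–3 hours around the clock, and shift them if the differences consistently run one way. For herds fed silage or fed more than once daily, establish the daily curve first.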